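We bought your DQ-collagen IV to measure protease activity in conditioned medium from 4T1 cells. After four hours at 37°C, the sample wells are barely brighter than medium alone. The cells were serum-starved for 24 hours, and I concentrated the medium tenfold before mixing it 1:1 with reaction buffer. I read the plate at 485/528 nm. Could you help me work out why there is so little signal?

Most likely, the MMPs in your medium are still latent. 4T1 cells secrete MMP9 largely as the proenzyme, along with TIMP inhibitors that you will also have concentrated. Your wavelengths are fine.

These are the causes I would address, in order:

- The enzymes need activating. Treat the concentrate with 1 mM APMA at 37°C, trying both two hours and overnight. APMA is a toxic mercurial, so collect the waste. Keep an untreated portion, since activated samples report potential activity rather than what was active in culture.
- The substrate is too slow. DQ-collagen IV generally gives much less signal than DQ-gelatin, and four hours may be too short. Use 25 to 50 µg/ml and read at intervals for 24 hours, keeping the plate sealed and dark. It is also human collagen, which the mouse MMP9 from 4T1 cells may barely cut even when activated, so use DQ-gelatin if MMP9 is your main interest.
- There is too little free enzyme. Serum starvation can reduce secretion, and TIMPs can block whatever you activate. Try collecting from near-confluent cells in a smaller volume, and concentrate on a 10 kDa membrane.
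- The medium is masking the signal. Phenol red dampens fluorescence and riboflavin adds background, so exchange into 50 mM Tris, 150 mM NaCl, 5 mM CaCl2 and 0.05% Brij-35, pH 7.5.

To separate these, run one black plate with untreated and activated samples on both DQ substrates. Include substrate-only blanks, an activated sample with 20 mM EDTA, and Clostridium collagenase at about 0.2 U/ml as a positive control.

If APMA brings up a signal that EDTA blocks, latency was the problem. If only gelatin responds, you have active enzyme that cuts this collagen IV poorly, so continue with gelatin. If even collagenase fails, check the substrate, buffer and reader gain.

Should only the collagenase work, fall back on gelatin zymography with unheated, nonreduced samples. It is more sensitive, separates the enzymes from TIMPs and should show mouse proMMP9 near 105 kDa. Gelatin-Sepharose can then enrich the gelatinases if the bands are faint.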